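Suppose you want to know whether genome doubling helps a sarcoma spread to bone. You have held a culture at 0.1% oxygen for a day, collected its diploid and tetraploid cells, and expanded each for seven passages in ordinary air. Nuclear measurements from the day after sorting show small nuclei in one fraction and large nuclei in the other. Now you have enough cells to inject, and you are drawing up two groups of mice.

Those two groups could persuade you that ploidy is irrelevant when you never injected a diploid control. Your measurements are seven passages old. After severe hypoxia, sorted diploids can gradually enlarge their nuclei until they resemble their tetraploid siblings. Diploids that never saw the chamber should stay small.

So build four groups: diploid and tetraploid, each with and without exposure, sorted with a cell cycle reporter. Follow their nuclei, and the parental line's, from sorting through the very passage you inject. At each point, take log2 of each area divided by the median of the unexposed diploids at that passage. Check that this median is stable. Zero means reference size, and about 0.7 corresponds to doubled volume.

We have evidence for the drift in just one line, and size is only a proxy, so verify DNA content before injecting. Use purity checks and independent sorts to test for contaminating tetraploids.

If you need exposed cells that are still diploid, inject early, with passages matched across groups. Metastatic ability may itself depend on exposure and fade in culture, so record both histories for every animal.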